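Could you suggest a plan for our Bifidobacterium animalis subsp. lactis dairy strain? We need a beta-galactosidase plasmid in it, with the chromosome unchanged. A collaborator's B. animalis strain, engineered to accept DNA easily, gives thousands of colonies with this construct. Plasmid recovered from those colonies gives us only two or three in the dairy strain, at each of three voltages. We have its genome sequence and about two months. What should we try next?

Change the production host before adjusting the pulse again. Your collaborator's strain applies its own methylation pattern, which may miss your strain's restriction sites and may even invite cutting. That can be worse than leaving the DNA unmethylated, and the strain's own ease of transformation says little about its value as a donor.

First, transfer the sequence-checked construct into dam⁻ dcm⁻ E. coli and purify it. Make this your default supply.

Next, because evidence on such mismatches is limited, measure yours. Give aliquots of a single dairy-strain batch 1 µg of either preparation, three pulses per source, plus a DNA-free control. Divide colony counts by micrograms times fraction plated. Drop the collaborator's strain unless it outperforms the unmethylated stock.

If you still lack transformants, use the genome to identify restriction systems. Either remove their sites from the plasmid, or introduce early stop codons into the relevant endonuclease genes in a separate copy of the dairy strain. Leave methyltransferase and specificity genes intact. Plasmid made there can then go into your untouched original, starting at 250 ng.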